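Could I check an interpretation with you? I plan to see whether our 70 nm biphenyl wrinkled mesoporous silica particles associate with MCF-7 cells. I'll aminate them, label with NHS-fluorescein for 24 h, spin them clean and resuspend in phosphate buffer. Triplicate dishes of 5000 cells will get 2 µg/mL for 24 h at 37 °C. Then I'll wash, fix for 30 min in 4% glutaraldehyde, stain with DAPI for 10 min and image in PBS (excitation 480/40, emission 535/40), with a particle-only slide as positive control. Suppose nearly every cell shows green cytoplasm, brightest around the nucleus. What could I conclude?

The 4% glutaraldehyde is what stops me. It reacts with protein amines to form conjugated products that fluoresce strongly under blue excitation, with broad emission right through your 535/40 window. Thirty minutes at that concentration, with no quenching, should make essentially every cell green, and brightest around the nucleus, where the cytoplasm is thickest. Unfortunately, that is also where endocytosed particles would collect.

Could the particles simply outshine it? I wouldn't count on that at 2 µg/mL. Bright clusters might stand out as puncta, but the general glow you describe is what I'd expect with no particles at all. Your particle-only slide shows that the labelling worked without telling you anything about cellular background, and all three dishes share the same fixative.

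So you couldn't conclude that the particles associate with the cells, although they may well do so.

I'd switch to fresh 4% formaldehyde for 10 to 15 minutes, or image live, and include cells without particles, processed identically and imaged at the same exposure. If you must keep glutaraldehyde, reduce the background with sodium borohydride and consider a far-red label. A dish given the supernatant from the last particle wash would check for free dye. Punctate signal clearly above those controls would then support association, and confocal sections with a membrane marker would tell you whether the particles are inside.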